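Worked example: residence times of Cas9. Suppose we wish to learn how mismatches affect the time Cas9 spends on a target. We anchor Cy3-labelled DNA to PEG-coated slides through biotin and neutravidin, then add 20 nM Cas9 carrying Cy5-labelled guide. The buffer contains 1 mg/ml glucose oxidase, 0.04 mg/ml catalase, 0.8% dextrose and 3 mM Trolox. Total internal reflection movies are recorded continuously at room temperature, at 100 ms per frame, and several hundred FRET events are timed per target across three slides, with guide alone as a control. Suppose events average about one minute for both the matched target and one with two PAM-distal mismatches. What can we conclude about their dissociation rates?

Your measurement starts when Cas9 brings Cy5 close to Cy3 and stops when FRET disappears. That can happen because Cas9 leaves, because the labelled DNA leaves, or because either dye goes dark. The rate you measure is the sum of these rates, so we need to know which dominates.

If your Cas9 is active and magnesium is present, it can cut the DNA, potentially releasing the label. However, Cas9 holds its cleavage products tightly, so this is unlikely to end many events within a minute. On a matched target in vitro it typically remains for hours, and two PAM-distal mismatches leave 18 base pairs, generally enough for very stable binding.

The dyes are much less durable. A minute of continuous illumination is 600 frames, and at ordinary single-molecule intensities Cy3 and Cy5 survive for roughly tens of seconds to a few minutes, even with oxygen scavenging and Trolox. If bleaching takes one minute on average, true residence times of five hours and twenty minutes would appear as about 60 and 57 seconds. A fifteenfold difference would almost vanish. Cas9 stays behind on the DNA with a dead label and is scored as having left. More slides reproduce this ceiling, and the guide-only control cannot reveal it.

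You therefore cannot conclude that the dissociation rates are equal, or that either is one per minute. Both lifetimes most likely reflect photobleaching, and show only that each rate is no faster than roughly one per minute. Vary the laser power to confirm this, since bleaching-limited events should last about twice as long at half the power. Then wash out free Cas9, add unlabelled competitor target to prevent rebinding, and follow the bound fraction over hours with brief snapshots of fresh fields. Refresh the imaging buffer as you go, because glucose oxidase gradually acidifies it.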